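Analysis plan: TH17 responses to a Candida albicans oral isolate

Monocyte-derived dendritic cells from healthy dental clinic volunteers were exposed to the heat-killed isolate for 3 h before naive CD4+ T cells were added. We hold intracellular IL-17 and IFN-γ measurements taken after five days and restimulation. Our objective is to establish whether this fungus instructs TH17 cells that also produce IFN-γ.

The usual first move would be to average co-production across volunteers and credit it to the fungus. However, dectin-1 takes many hours to activate TGF-β, so early T cell addition can reverse the apparent phenotype.

We will therefore run donor-matched 3 h and 48 h priming, plus 3 h co-cultures containing active TGF-β1 (20 ng/ml). Endpoints are total IL-17+ frequency and double-positive cells divided by all IL-17+ cells. If both changes lower this fraction, we will attribute the excess co-production to starting before TGF-β activation. Each conclusion will specify priming duration.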